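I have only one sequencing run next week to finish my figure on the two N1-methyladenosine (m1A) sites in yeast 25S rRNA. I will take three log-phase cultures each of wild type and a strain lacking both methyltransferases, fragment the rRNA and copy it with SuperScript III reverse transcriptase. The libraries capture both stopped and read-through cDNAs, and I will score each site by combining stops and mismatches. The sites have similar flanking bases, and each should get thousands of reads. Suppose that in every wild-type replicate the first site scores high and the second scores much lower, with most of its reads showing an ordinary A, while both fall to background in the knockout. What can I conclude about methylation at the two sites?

Loss of both signals in the knockout ties them to the methyltransferases and argues against sequence variants or ordinary structural stops. But does the lower score mean that fewer ribosomes are methylated at the second site?

That depends on what SuperScript III does at m1A. The methyl group obstructs normal pairing, so the enzyme may stop or insert a wrong base. It can also insert T and continue, producing a read indistinguishable from unmodified A. The score is therefore the methylated fraction multiplied by the chance of detecting a methylated molecule. Full methylation detected 25% of the time looks just like 25% methylation detected perfectly. The knockout supplies the zero, but nothing supplies the top of either scale.

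Do similar flanking bases make detection equal? They help, since the adjacent template bases influence the signature. However, more distant sequence, folding within the fragment and nearby modifications can also affect extension. The stopped cDNAs from the two sites may be recovered unequally too, and losing stops inflates the share of ordinary reads.

Could fragmentation erase the mark? Heat and alkali can rearrange m1A to m6A, which reads as A. The conditions are unspecified, but both sites share a tube, so this is a weaker explanation for a large difference. Could it be sampling noise? Thousands of reads and three concordant cultures dismiss that, although a systematic detection bias would repeat just as faithfully.

I would confidently conclude that both sites carry methyltransferase-dependent modification, consistent with m1A, and that the second gives a weaker reverse-transcription signature. Calling it partially methylated risks being wrong, because both could be almost fully modified. Use the run as planned, but label the axis as stop-plus-mismatch signal, and make no claim about relative occupancy without an independent measurement such as site-specific mass spectrometry.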